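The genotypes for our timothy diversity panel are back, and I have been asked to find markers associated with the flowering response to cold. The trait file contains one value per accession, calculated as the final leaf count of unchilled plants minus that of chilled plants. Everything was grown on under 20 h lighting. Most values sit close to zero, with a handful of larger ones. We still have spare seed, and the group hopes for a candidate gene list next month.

Any associations will only be as meaningful as this trait, and I cannot treat its zeros as unresponsive accessions. Timothy often keeps the same leaf number despite a large effect of cold on heading. The lighting adds a second problem, since 20 h days can make northern material flower unchilled when it would need cold at 16 h. Even old heading notes could therefore hide the contrast we want to map.

I will tell the group that we need new phenotypes first. Vegetative plants, including established northern and southern checks, will get 0, 2, 10, 12 or 15 weeks of short days at 4–6 °C. All will move on one date to 16 h days at 15–20 °C for roughly 100 days.

I will map the changes with chilling in heading time, proportion heading and generative tiller percentage, keeping main and side tillers apart. Elongated tillers with vegetative tips count as non-generative. Plants that never head stay in the data as explicit non-headers. Once the checks separate and a repeat agrees, I can run the scan for cold response at 16 h.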